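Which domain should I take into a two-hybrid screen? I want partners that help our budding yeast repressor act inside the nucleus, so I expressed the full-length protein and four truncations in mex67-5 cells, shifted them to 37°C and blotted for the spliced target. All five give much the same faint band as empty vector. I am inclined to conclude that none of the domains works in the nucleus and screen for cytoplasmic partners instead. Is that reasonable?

Not yet. Blocking export can let the nuclear exosome destroy your target even with empty vector, leaving little to repress. Repeat in mex67-5 rrp6Δ. Run an empty-vector time course and harvest once old cytoplasmic message has mostly decayed but spliced RNA remains ample, perhaps at an hour. Compare domains using 1 − S(construct)/S(empty vector), where S is spliced RNA normalised to SCR1, alongside pre-shift values. Labs' experience is mixed, so before choosing a bait, confirm that the deletion restores the control band and that full-length protein lowers it again.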